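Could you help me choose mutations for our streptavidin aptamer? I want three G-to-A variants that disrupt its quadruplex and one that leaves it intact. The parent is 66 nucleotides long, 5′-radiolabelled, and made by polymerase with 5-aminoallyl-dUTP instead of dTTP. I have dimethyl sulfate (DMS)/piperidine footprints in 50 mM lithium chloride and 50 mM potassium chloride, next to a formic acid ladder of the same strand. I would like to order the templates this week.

Your choice depends on numbering the bands correctly. Aminoallyl-dU (X) gives bands in both reactions, so treating it as a silent thymine could send you to the wrong guanines.

1. Write out the expected bands as A+G+X for the ladder and G+X for DMS. Cleavage at residue n leaves a labelled fragment of n−1 nucleotides.

2. Check that you have untreated and piperidine-only lanes. If not, repeat the gel with them. Use about 1% DMS for two minutes at room temperature, leaving most strands uncut, then quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. A clean piperidine-only lane does not rule out X bands in treated samples.

3. Anchor your numbering on a distinctive cluster, since the shortest fragments may be missing. Bands strong only in the ladder are A. Use the sequence to divide those shared with the lithium lane into G and X. Each overlooked X would displace later DMS assignments by one guanine towards the 3′ end.

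4. Confirm that the resolved ladder bands match the count of A, G and X. Evidence for X cleavage is thin and its strength is not established, so settle doubts with a thymine version. It should lack the X bands, but compare patterns because mobilities may differ.

5. Subtract background, normalise to total lane signal, and calculate protection as 1 − (potassium intensity / lithium intensity), at guanines only. A persistent X band beside a tract can otherwise make that tract look partly exposed.

6. Choose three strongly protected guanines, preferably central ones in different tracts, for disruption. For the neutral variant, choose a confirmed guanine that stays reactive in potassium. Take particular care here, because an X band can look like just such a guanine.

Footprint the variants afterwards to see whether they fold as intended.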